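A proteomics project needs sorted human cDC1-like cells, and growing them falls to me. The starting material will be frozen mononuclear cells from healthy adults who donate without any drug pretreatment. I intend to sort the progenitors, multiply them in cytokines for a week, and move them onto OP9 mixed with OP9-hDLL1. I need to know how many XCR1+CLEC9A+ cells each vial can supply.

I can't budget on that first week, as progenitors from non-mobilized blood don't expand in it. Starting on feeders with an adapted cocktail yields more, though nobody has pinned down whether timing or cytokines deserve the credit. Feeder choice matters greatly: human marrow mesenchymal stromal cells (MSCs) in place of parental OP9 give around ten times the live cells, with proportionally more cDC1-like ones.

Each round-bottom well of my 96-well plates gets 3,000 feeders, three parts MSCs (16 Gy) to one part OP9-hDLL1 (30 Gy), in IMDM, 10% fetal calf serum and 50 μM β-mercaptoethanol. A day later come 1,000 CD34+c-KIT+ cells and, in ng/mL, FLT3L 100, SCF 5, TPO 5, GM-CSF 5, IL-7 1 and M-CSF 0.5. Half-changes with cytokines follow every six to seven days.

Since outcomes aren't consistent across labs, I'll run two donors this way and also on OP9/OP9-hDLL1, both directly and after pre-expansion. Live and double-positive counts after 14 days on feeders will set my vial budget. MSCs get the job only if they lead convincingly.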